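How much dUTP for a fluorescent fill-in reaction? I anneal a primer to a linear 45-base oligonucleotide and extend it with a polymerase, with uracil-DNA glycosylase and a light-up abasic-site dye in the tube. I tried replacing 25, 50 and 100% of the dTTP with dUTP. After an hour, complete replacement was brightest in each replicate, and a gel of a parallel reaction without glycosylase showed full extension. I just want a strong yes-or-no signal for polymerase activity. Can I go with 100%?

Yes, go with 100%.

The time to distrust a one-hour comparison is when it is used to plan hours of rolling circle amplification with this chemistry. A circle lets synthesis continue, and mixes below about 2% dUTP can eventually pass the high fractions that lead for the first 100 minutes or so.

Your template is a linear 45-mer. The polymerase stops at its end, and your gel shows that it gets there. Each product offers only a handful of positions for uracil, so at 1% dUTP most products would carry no label at all. There is no prolonged synthesis to make up that shortfall, and you can take your ranking at face value.

Here is how I would finish the setup.

1. Replace all the dTTP with dUTP at the concentration you already tested. Leave the other nucleotides, dye and glycosylase as they were.
2. Keep the one-hour incubation, and use the same temperature and instrument settings for every sample.
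3. Include a reaction containing only dTTP in place of dUTP, and subtract its fluorescence. This accounts for signal that does not depend on uracil.
4. Run a tube without polymerase as the negative and one with a known active polymerase as the positive.
5. Repeat those controls on another day, and set your cutoff comfortably above the scatter of the negatives.

Do not worry if doubling the dUTP fraction fails to double the brightness. On a short template, half substitution can give around three quarters of the full signal, possibly because neighboring dyes quench each other. That is a diminishing return, and the brightest mix is still the one to use. If you change the oligonucleotide, polymerase or dye, repeat your quick comparison, since label spacing and tolerance of dUTP can differ.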